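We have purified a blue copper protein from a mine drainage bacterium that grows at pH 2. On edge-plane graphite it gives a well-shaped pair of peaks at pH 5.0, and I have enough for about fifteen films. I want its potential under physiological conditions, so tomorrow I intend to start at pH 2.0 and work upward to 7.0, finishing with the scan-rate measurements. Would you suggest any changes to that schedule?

Do the scan-rate work and everything else essential at pH 5.0 first, then approach pH 2 gradually with a fresh film for each step. Starting in acid could ruin the whole series. Even at its native pH, a protein that is folded in solution can be irreversibly inactivated on an electrode, probably because the surface distorts it. This rests on limited evidence and does not affect every protein, so measure the limit for yours on this graphite.

1. Assign separate films to pH 4.5, 4.0, 3.5 and onward. Scan each at 5.0, at its assigned pH, and at 5.0 again. The return scan is the most informative part of the plan.

2. Calculate recovery = final peak area / initial peak area, subtracting the baseline from both. Give a control film the same exchanges and waiting times at constant pH. Stop descending when recovery is clearly worse than the control's.

3. Treat a collapsed wave as potentially lost for good. Do not assign a potential to what remains or continue with an unrecovered film.

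4. At the failing pH, examine dissolved protein by circular dichroism and visible absorption. Repeat the electrode experiment beneath a dialysis membrane so that protein cannot leave, and try 200 mM NaCl to screen reversible charge effects. If the spectra are intact and the loss persists, suspect the surface.

5. Look for amide bands by surface infrared spectroscopy. Their disappearance indicates missing protein, whereas retained, shifted bands without a wave suggest altered protein. A shift alone could be reorientation.

6. If pH 2 is out of reach, try preincubating with an equimolar partner, such as a cytochrome that tolerates graphite. Trap the mixture under the membrane and use about 2 mV/s, because rapid sweeps can outrun the exchange. Compare it with each protein separately, a non-partner and a redox-inactive variant.

That last experiment can demonstrate electron transfer at physiological pH, but its peak position depends on kinetics and must not be reported as a midpoint.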